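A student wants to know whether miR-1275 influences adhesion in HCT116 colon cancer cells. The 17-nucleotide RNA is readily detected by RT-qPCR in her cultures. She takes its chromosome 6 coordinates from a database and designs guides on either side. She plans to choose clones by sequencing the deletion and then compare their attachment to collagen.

**What could her plan miss, and how would she find it?**
There may be another source. Searching a complete assembly with the mature sequence reveals matches in transcribed ribosomal DNA, which older assemblies mostly omit.

**Does that mean the knockout will fail?**
No. These matches are candidates, and transcription does not prove mature RNA production. Deletion may eliminate the signal, but the evidence is mixed and her cells need checking.

**What must precede the adhesion assay?**
She must measure mature miR-1275 in confirmed clones, parental cells and a target-free synthetic RNA blank.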